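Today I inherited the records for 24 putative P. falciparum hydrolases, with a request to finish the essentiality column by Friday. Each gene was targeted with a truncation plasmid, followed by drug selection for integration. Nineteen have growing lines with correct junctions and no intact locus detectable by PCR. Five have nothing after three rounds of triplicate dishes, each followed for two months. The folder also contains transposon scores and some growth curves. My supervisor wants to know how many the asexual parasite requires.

The quick answer would be five, but all I know is that five disruptions were never recovered. Repeats deal with bad luck. They cannot fix a plasmid or locus that integrates poorly.

First I need the background failure count. Roughly one dispensable gene in six may fail, so 24 targets could give about four failures with no essential genes at all. Five is unremarkable. That rate is only loosely known, so I'll check how often our lab has failed on known dispensable targets.

What is one failure worth? Assuming essential genes always fail, the probability of essentiality is p / [p + (1 − p)f], with p the essential fraction and f the background rate. If these hydrolases overlap in function and p is 0.1, I get 40%. Most of my five could be dispensable. They all go in as "Undetermined (no integrants recovered)", which is the decision that matters most.

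Next I'll search for verified knockouts. The transposon scores get a separate column, because genes predicted essential sometimes delete perfectly well. Any published knockdown defect is only a lead, since excision may not reproduce it.

For whatever remains, I'll propose DiCre excision of the catalytic region. We'll confirm excision by PCR, check protein loss where we can detect it, and compare growth with mock-treated cultures over about four cycles.

I'll write "Essential" only if verified inactivation stops proliferation. Ideally we'll back that up with independent clones, or with knocksideways if the protein lies outside the secretory pathway.

The nineteen existing mutants, plus any conditional knockouts that keep multiplying, get "Dispensable in vitro" with the evidence named. Growth rates go alongside, because a viable mutant can still be slow.

Unless the literature resolves some, Friday's answer is nineteen dispensable, five undetermined and none yet shown essential. I'll add that this covers asexual growth in our conditions, and that dispensable members might matter in other stages or when relatives are also lost.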